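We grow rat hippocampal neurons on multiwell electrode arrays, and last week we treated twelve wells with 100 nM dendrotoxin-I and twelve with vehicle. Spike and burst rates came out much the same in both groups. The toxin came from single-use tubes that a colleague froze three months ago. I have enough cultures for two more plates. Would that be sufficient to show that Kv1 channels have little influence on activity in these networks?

Test the toxin before spending those plates. Frozen dendrotoxin may weaken within weeks, and more wells treated with weak stock would only give you a more precise underestimate.

Dilute a leftover tube using your usual medium and plasticware, and apply it to a known responder, such as voltage-clamped cells expressing Kv1.2. Clear block supports last week's result. Failure cannot tell you when the activity went, so repeat the plate with fresh toxin, as you should if no test is possible. Verify the new batch, log its dissolution date, and finish within about four weeks. That window reflects one laboratory's experience, so trust a concurrent positive control over the calendar.

Arrays also cannot measure voltage threshold, which may drop by only 1.5 to 4 mV. To address intrinsic excitability, patch sister cultures in synaptic blockers and compare averaged spikes after restoring the control interspike voltage, because depolarization can hide the drop.

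Claim little influence only with proven toxin and confidence intervals that exclude meaningful changes. For now, the plate is inconclusive.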